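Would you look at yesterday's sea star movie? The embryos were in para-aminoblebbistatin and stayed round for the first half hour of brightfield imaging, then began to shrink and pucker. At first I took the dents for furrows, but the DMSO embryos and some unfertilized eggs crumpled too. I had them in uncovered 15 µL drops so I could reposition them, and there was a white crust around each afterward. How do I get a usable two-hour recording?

Your drops were drying out. The crust was sea salt, and the increasingly salty water drew water out of the cells, which is why the DMSO embryos and unfertilized eggs crumpled too. Start with fresh embryos and stop the evaporation.

- I'd use 2 to 3 mL of filtered seawater containing drug or matched DMSO in a glass-bottom dish. Position the embryos with an eyelash, let them settle, and put the lid on.
- If drug is scarce, mount them under a coverslip on spacers thicker than the embryos, around 0.3 to 0.5 mm, and seal with VALAP or petroleum jelly. Keep them sparse so they have enough oxygen.
- If you need access throughout, cover a 50 to 100 µL drop with mineral oil. Oil may take up some drug, so check that the block matches an oil-free dish.

Hold the sample at your species' culture temperature, keep the lamp low, and shutter it between frames. One frame every 20 to 30 seconds is plenty for cleavage.

Before spending more drug, run DMSO embryos for the full two hours. They should keep their size and divide in step with siblings in the incubator. If they still shrink, seal the lid and add damp tissue around the dish. Don't score yesterday's movie, since salinity was rising even before the dents appeared.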